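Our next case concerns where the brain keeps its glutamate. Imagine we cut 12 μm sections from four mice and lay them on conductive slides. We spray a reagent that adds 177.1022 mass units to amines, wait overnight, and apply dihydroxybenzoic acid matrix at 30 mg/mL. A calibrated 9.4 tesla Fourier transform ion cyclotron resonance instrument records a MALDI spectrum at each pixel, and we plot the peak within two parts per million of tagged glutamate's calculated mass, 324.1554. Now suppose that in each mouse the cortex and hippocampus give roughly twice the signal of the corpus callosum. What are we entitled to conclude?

The arithmetic fits, since glutamate at 147.0532 plus the tag gives 324.1554. The first question is whether a matrix cluster or an untagged tissue molecule could be sitting at that mass. Such ions are plentiful in this range, but two parts per million is only about 0.00065 mass units, and this instrument separates nearly all ions that merely share a nominal mass. Even the carbon-13 peak of tagged glutamine, near 324.175, lies about 60 parts per million away. To create your pattern, an interferent would have to match almost exactly, follow the anatomy and rival one of the brain's most abundant amines, which is unlikely. True isomers such as N-methylaspartate cannot be separated by mass, but they are far too scarce to matter.

The other question is whether gray and white matter report glutamate equally well. Myelin-rich tissue can differ in extraction, tagging yield and ion suppression, so the signal ratio need not equal the concentration ratio. To erase the difference, however, the response in the callosum would have to be half that in gray matter while its glutamate content was the same. Gray matter is well established to contain more glutamate, in keeping with its dense glutamatergic terminals and cell bodies, and a contrast of roughly this size is reasonable. Tissue effects could shift the number but are unlikely to explain the pattern.

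You can conclude that glutamate is more abundant in cortex and hippocampus than in corpus callosum in these mice, with about twice the tagged signal. The map shows total tissue glutamate, combining metabolic and transmitter pools. If you want to quote a precise concentration ratio, spray isotope-labeled glutamate evenly before tagging and normalize to it, but the regional conclusion stands as it is.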